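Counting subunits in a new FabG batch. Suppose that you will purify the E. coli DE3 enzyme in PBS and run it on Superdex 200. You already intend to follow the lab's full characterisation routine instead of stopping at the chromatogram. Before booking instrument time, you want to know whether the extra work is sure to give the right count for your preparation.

For the purified protein, yes: direct masses reveal the hexamer that dominates unreduced DE3 FabG despite its tetramer-like elution. Its existence in cells is unproven.

1. Verify Cys167, because the hexamer's disulfide requires it.
2. Run 10 µg on SDS-PAGE with and without β-mercaptoethanol, because linked chains separate on reduction.
3. Use mass photometry near 100 nM and native mass spectrometry across 0.15–40 µM, because these weigh individual species.
4. Repeat with DTT, because reduction gives concentration-dependent dimers and tetramers.

Book the time, and report the measured species with their conditions.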